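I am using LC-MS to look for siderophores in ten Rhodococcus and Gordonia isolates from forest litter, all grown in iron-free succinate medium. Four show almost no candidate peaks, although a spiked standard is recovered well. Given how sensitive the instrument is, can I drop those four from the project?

Not yet. Your instrument can only detect what the cells made, and a strong producer can make almost nothing on one carbon source. Succinate conceals some producers, and glucose conceals others.

Regrow all ten from washed cells without added iron, in separate, simultaneous cultures on succinate and on 20 mM glucose. Include 5 mM benzoate as a third option if practical. Analyze supernatants from days 3, 5, and 9, and judge each isolate by its best condition. No substrate suits every strain, so you have to compare them on your own isolates.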